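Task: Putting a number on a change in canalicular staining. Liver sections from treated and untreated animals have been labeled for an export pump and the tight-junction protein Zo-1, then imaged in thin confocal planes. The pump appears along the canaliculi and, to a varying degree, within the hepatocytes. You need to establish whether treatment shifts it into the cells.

The most important choice is where to measure membrane signal. Use the junctions and omit the canalicular center. A plane about 0.5 µm thick may cut through microvilli or open lumen, so central dimness need not mean transporter loss. This probably explains why center/cytoplasm ratios and inside/total fractions weaken group differences or miss them.

1. With 0.1 µm pixels, extract profiles 8 µm long and 0.3 µm wide at right angles to straight, unbranched canaliculi. Try some longer ones first to see where the pump signal levels off.
2. Screen using only Zo-1. Require flat tails, peaks 0.8–2.5 µm apart with heights within 15%, and a valley below 20% of the lower peak. Adapt the spacing to your canalicular widths. Unequal peaks suggest tilt. Automated screening may discard all but a few percent.
3. Rank the remainder, giving symmetry and valley depth equal weight, and keep the best 20–30 per image. Poor profiles can make controls appear different.
4. Sum pump intensity over both sides in three zones. M is a 0.5 µm window centered on each Zo-1 peak, N is the next 0.5 µm outward, and F is a 1 µm window deeper in the cytoplasm.
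5. Calculate **M/(N + F)**, which decreases with retrieval.
6. Compare groups with animals as replicates, because individual profiles overlap widely.
7. Verify that the averaged Zo-1 trace has two symmetric peaks, that controls agree, and that a condition known to cause retrieval reduces the ratio.
8. Report the variance of the whole transporter profile as a cross-check, particularly if lines were drawn by hand.

The evidence ranking these measures is limited, and the optical explanation has not been tested, so compare them on your own positive control. The ratio cannot be used without two resolved junction peaks, and it needs revalidation for other tissues or thicker optical sections.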